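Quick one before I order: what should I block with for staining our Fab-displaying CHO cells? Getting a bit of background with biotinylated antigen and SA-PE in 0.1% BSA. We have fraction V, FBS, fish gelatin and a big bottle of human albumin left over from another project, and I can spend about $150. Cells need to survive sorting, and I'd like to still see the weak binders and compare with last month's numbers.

Use your fraction V BSA at 1% in calcium- and magnesium-free PBS with 1 to 2 mM EDTA, sterile filtered. It's gentle on CHO and closest to last month's conditions, so you probably needn't order anything. Block for 15 to 20 minutes on ice, stain in the same buffer and wash twice, quickly and cold, to retain weak binders. Include a viability dye such as DAPI, because dead cells soak up SA-PE.

Before sorting, run SA-PE alone, and antigen plus SA-PE on untransfected cells. If SA-PE alone gives background, titrate it down. If the background needs antigen, spin the stock hard for ten minutes to remove aggregates. Lower the antigen concentration only as a last resort, since that costs you weak binders.

If stickiness persists, try adding 0.5% fish gelatin. Keep FBS for the collection tubes, as it helps recovery but brings biotin into the stain. Skip the human albumin, which adds a variable with no clear benefit. The only thing I'd buy is a small bottle of biotin-free BSA, and only if your positive signal drops at 1%.

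To link to last month's numbers, stain a strong clone, a weak clone and negative cells in both 0.1% and 1% BSA at the old settings, and check that the weak clone separates at least as well.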